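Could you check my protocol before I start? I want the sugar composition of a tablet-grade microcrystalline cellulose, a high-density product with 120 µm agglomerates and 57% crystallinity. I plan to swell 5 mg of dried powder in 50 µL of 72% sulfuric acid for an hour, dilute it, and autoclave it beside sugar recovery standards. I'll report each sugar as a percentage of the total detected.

Most people would worry about sugars decomposing in the autoclave, but your recovery standards correct for that.

I'm more concerned that a liquid has a fixed time to get inside a dense solid. Treatments act only where they arrive, so sheltered material escapes them. People extracting RNA from sputum meet this when bacterial DNA gets past their DNA-removal column, probably inside bacteria that never broke open. Their remedy is to beat the sample with beads first.

Your shelter is probably the packed cellulose itself. Anything that stays solid contributes no glucose, so you would overstate hemicellulose, and scaling the sugars to 100% would conceal the loss.

I wouldn't run it yet. Some coarse, agglomerated grades are incompletely hydrolysed after a one-hour swell, although finer ones with almost the same crystallinity dissolve fully. Ball-mill your powder, dry it, and extend the swell to four hours at room temperature. Then add 1.45 mL of water and autoclave for an hour at 121 °C. Expect more glucose from a resistant grade, with no noticeable cost in xylose or mannose, but treat the timing as a starting point because it has had little testing. Centrifuge to look for a pellet, calculate against weighed mass, and report what is missing, which may be 6–7% even then.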